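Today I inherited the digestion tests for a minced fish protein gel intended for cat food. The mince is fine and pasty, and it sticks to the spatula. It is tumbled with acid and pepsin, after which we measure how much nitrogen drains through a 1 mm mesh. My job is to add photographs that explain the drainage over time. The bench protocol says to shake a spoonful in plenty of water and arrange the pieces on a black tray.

Something that sticks to a spatula may also stick to itself. If so, the mesh meets lumps, and shaking would destroy them before I measured them. I'll therefore dedicate a tube at each time to an immediate photograph, gently poured and undiluted. Pieces that slide together on tilting get one outline, with automatic splitting off. I'll report the area share in objects whose diameter, 2√(area/π), exceeds 1 mm, and take the shaken picture last. I have no evidence yet for fish, so I'll check whether retained lumps disperse into pieces small enough to pass.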